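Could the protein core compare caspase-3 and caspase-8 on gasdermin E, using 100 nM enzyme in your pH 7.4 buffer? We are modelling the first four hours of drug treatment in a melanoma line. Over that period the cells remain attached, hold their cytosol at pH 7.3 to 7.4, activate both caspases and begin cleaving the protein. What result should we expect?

Whenever two enzymes share one buffer, we ask whether it puts either at a disadvantage that it wouldn't face in life. That can happen with this pair when cells acidify, since caspase-8 cuts gasdermin E considerably better at pH 6.5 and a neutral assay then undersells it.

Your cells, however, stay at essentially the pH of our buffer throughout the period of interest, so the routine comparison represents them. Expect clear cleavage by caspase-3, the established route in neutral cells, and weak cleavage by caspase-8. We'll run 2 µM substrate with the usual enzyme-free control and send you blots of the 0, 30 and 120 minute samples.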